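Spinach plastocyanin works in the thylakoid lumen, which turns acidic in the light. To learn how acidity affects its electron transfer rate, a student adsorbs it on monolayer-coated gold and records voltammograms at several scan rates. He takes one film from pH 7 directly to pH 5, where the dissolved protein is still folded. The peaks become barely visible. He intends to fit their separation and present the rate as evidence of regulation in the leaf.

**1. What might a quick fit get wrong?**

It could present damage to the film as regulation. A protein can be irreversibly inactivated on an electrode even at a pH it normally encounters, and remnant peaks give no trustworthy rate or midpoint. Folding in solution does not rule this out.

**2. Which measurement matters most?**

He must return to pH 7, because a reversible protonation would let the wave come back. He should divide the baseline-subtracted peak area after returning by the original area, and compare this with a film given matching buffer changes at pH 7. If recovery falls short, he should discard the film and approach pH 5 gradually, using a fresh one for each value. Only the recoverable range is usable, and another coating needs its own test.

**3. Would permanent loss mean that the protein had washed off?**

No, it may remain attached in an altered form. Surface infrared spectroscopy can show whether its amide bands persist or shift. This structural explanation rests on thin evidence, and reorientation also shifts bands, so he should read the spectra alongside the voltammetry.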